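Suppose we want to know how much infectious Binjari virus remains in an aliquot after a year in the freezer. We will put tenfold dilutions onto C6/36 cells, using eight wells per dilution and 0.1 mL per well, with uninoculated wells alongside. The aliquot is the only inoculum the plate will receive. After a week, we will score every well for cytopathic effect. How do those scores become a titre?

Start with why a well turns positive. An infectious unit lands, the virus spreads, and the RNAi-deficient cells deteriorate. Such damage confounds experiments that read poor growth of a second virus as exclusion. This plate receives one virus, and damage is the intended signal, so ordinary endpoint titration in C6/36 is right.

Infectious units fall into wells at random. With a mean of m per well, the chance of receiving none is exp(−m), so the expected positive fraction is 1 − exp(−m). That fraction falls from one to zero along the series, and its halfway point defines one TCID50.

Let x be the negative log10 of the last dilution at which every well is positive. If all later wells were negative, we would place the endpoint half a step further, at x + 0.5. Each later dilution extends that estimate by its positive fraction. Calling the sum of those later fractions S gives the Spearman–Kärber endpoint, x + 0.5 + S.

Dividing by the 0.1 mL inoculum adds one log. Carry the series through to a wholly negative dilution, confirm that uninoculated wells are intact, and report log10 TCID50/mL = x + S + 1.5.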